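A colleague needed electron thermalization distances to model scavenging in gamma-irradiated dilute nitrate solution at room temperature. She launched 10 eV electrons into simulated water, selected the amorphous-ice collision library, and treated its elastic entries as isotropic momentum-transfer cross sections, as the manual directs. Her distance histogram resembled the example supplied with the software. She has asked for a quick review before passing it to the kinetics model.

She applied the library correctly, but ice scatters too weakly to represent liquid water, so her distances are probably much too long. Resembling an ice-based example cannot reveal this, and scaling the entries would leave other energies wrong.

She should rerun with liquid-derived elastic mean free paths, sampling angles from the corresponding differential cross sections. Because laboratories disagree about how well this works, she should then verify two things. Her 10 eV root-mean-square distance should approach the radiolysis value of 7–8 nm, and additional runs below 2.5 eV should match photoinjection distances.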